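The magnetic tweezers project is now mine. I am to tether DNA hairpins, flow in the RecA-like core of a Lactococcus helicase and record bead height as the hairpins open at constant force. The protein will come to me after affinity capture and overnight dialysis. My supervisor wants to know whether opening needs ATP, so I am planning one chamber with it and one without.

Protein-induced opening without ATP would not yet prove ATP independence or contamination. Wildcat Gp80's thioredoxin-tagged core unwinds in vitro without added ATP until it gets further dialysis, possibly because nucleotide clings to it. Watching single molecules would not protect me if mine is similar. So if I see opening, I will redialyze half, keep half equally cold, and use A260/A280 sliding from about 1 to 0.6 as a crude gauge. I will compare matched concentrations on gels, with and without 4 mM ATP. If only the redialyzed portion needs ATP, it goes into my chambers.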